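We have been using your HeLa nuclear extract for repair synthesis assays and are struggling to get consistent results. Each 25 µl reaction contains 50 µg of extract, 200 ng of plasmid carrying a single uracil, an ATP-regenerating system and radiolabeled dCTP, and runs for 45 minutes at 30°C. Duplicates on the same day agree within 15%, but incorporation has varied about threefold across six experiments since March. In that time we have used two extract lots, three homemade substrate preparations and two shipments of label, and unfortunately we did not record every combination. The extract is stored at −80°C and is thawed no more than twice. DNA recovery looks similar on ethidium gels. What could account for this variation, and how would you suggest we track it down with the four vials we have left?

The likeliest cause is the substrate preparations, since nicks and the fraction containing uracil can vary despite similar DNA recovery. Next are label decay (phosphorus-32 halves in 14 days), then extract lot or thawing.

1. Correct your existing results for specific activity on each assay date, which may explain much of the spread.

2. Without using extract, run each substrate with and without uracil glycosylase plus APE1. Good preparations start closed and become fully nicked. Repurify or remake any that fail.

3. Thaw one vial and compare all three substrates in duplicate with one label shipment, including a uracil-free control. Snap-freeze the remainder in single-use aliquots.

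4. If they agree, compare both lots, if available, on one substrate. Should those differ, send us the lot numbers and results.

Keep two vials in reserve and include a reference reaction in every experiment.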